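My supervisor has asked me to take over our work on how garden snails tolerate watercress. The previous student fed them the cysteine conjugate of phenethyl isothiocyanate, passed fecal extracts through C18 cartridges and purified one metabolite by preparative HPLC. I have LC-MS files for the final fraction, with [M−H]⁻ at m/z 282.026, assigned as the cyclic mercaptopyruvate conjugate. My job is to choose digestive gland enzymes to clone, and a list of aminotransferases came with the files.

Every file was recorded after purification. That matters because this kind of 4-hydroxy compound can form spontaneously during cleanup from a 4-amino analogue that still carries the cysteine nitrogen. Transamination removes that nitrogen, so the list may cover the wrong family. The evidence is limited to sulforaphane in one beetle species, with no enzyme identified, so I need to check in snails.

Above all, I'll run fresh crude extract beside controls from a precursor-free diet. The amino form should be 0.984 Da lighter, at 281.042, and elute earlier on reversed phase.

I'll then reanalyze after each purification step and reinject any amino fraction over time. If it shrinks while the hydroxy peak grows, it is converting.

For NMR material, I'll freeze-dry feces, extract with pure water, wash with dichloromethane to remove any co-eluting nitrile, go straight to preparative HPLC and freeze-dry again. Some conversion will probably persist. I shouldn't assume acid causes it, since the sulforaphane amino form remains detectable in crude 0.1% formic acid extracts.

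Carbon labels cannot follow nitrogen, so I'll feed conjugate made from [¹³C₃,¹⁵N]cysteine. The amino form should gain four daltons and the hydroxy form three, putting both at nominal 285, where I'll distinguish them by retention time. The amino form may also co-elute with the cysteine conjugate, and its ³⁴S isotopologue shares that conjugate's nominal mass, 283 unlabeled or 287 labeled. I'll inspect those signals carefully.

If ¹⁵N is retained, enzymes that oxidize amino groups come first, plausibly L-amino acid oxidases. Before cloning, I'll incubate gland extracts with and without oxygen and a keto acid, following both products over time. If even fresh samples and short incubations lack the amino form, and turnover needs the keto acid, I'll return to the aminotransferases. Both routes could also run together.

If the precursor appears, my scheme will go from cysteine conjugate to amino form to hydroxy form. I'll mark the oxidation as proposed and the final step as spontaneous, possibly occurring during workup. I'll also report that hydroxy amounts may include converted precursor, leaving the share made in the snail unknown.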